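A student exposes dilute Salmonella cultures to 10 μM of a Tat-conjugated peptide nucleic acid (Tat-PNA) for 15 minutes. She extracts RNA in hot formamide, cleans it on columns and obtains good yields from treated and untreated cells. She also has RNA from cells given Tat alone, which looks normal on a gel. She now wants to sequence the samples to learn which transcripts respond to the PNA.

**1. Does the normal gel justify making libraries?**

No. Hot formamide can markedly shift the apparent size of 23S and 16S rRNA from Tat-PNA-treated cells, even after column cleanup. Free Tat and KFF or RXR conjugates are not known to do this, so each intact conjugate needs its own extraction check.

**2. How should she prepare and check the RNA?**

She should repeat the treatments, adding scrambled Tat-PNA, then stabilize with RNAprotect Bacteria and pellet. Lysis takes 5 minutes at room temperature in TE (pH 8.0) with 0.5 mg/mL lysozyme. She then adds 3.5 volumes of RLT, brings ethanol to 60% and purifies on miRNeasy columns. With equal loads of 60–100 ng on a 6% polyacrylamide, 7 M urea gel, treated and untreated rRNA should align before she sequences anything.

**3. What if her original samples show shifted bands?**

She should split one treated culture between both lysis methods, using identical columns. A shift shared by the scrambled conjugate and absent with lysozyme indicates an extraction artifact. Its effect on read counts is unknown, so she should sequence the lysozyme preparations.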